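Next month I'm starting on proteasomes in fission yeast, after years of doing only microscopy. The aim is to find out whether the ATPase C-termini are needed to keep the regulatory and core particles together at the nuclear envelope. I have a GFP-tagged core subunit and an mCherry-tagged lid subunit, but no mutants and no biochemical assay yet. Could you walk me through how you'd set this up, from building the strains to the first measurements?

I'd build tail truncations and pair imaging with native gels, because colocalization alone doesn't prove binding.

- Cross your tags together and check growth at 25 and 36°C.
- Delete the last three residues of each ATPase in a diploid, starting with Rpt2, Rpt3 and Rpt5. Include a marker-only control, sequence, and dissect tetrads at 25°C. Cover lethal alleles with a thiamine-repressible wild-type copy.
- Measure envelope-to-nucleoplasm ratios for both colors in three independent cultures. A cut8 mutant controls for lost anchoring.
- Grind frozen cells, extract with 2 mM ATP, 5 mM MgCl2 and 10% glycerol, and scan 4% native gels for both tags.

More free particles suggest weakened binding or faulty assembly, whereas intact 26S leaving the envelope suggests an anchoring defect.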